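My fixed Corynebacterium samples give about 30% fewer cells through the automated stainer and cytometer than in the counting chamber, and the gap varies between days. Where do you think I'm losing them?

My best bet is clumping. Corynebacterium forms V-shaped pairs and clusters that you count as several cells but the cytometer records as one event. Recount in the chamber, scoring each cluster once. If the gap closes, try brief, mild sonication with about 0.05% Tween 80.

Otherwise, split one sample between manual and automated staining. Lower automated counts suggest settling, sticking to tubing or a dilution error, so mix just before uptake, add Tween to the diluent and weigh the dispensed volumes.

If both are low, check whether the threshold excludes dim cells, dilute below about 1,000 events per second to limit coincidence, and verify the measured volume with counting beads.

Count at least 400 cells per chamber estimate, since even that leaves about 10% uncertainty.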